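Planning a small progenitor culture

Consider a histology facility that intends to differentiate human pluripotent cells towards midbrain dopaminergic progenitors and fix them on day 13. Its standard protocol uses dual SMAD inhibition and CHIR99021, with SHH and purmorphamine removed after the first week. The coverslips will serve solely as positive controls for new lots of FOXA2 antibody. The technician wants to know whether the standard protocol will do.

Most people would follow the standard protocol and check one coverslip with a trusted antibody, and here that is the right choice.

Withdrawal time deserves more thought when the cells must have midbrain identity. In at least one human line, an exposure long enough to establish FOXA2 leaves EN1 low, and continuing purmorphamine brings EN1 to approximately half the cells by day 13. A worker preparing dopamine neurons who finds little EN1 should thus maintain 2 µM purmorphamine to the end of patterning and assess EN1/LMX1A co-expression.

These coverslips, however, need only contain plenty of FOXA2-positive nuclei. That fraction is already high after the shorter exposure and does not grow with the longer one. Whether the same nuclei also contain EN1 has no bearing on their use in testing a FOXA2 antibody.

The technician should withdraw the agonists as usual, fix on day 13, confirm nuclear staining with the current antibody lot beside a no-primary control, and store the remaining coverslips for lot testing.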